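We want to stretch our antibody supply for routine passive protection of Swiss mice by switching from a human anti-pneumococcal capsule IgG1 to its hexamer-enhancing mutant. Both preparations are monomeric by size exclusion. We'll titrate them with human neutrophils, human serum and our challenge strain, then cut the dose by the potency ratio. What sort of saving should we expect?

Aggregates could fake extra complement activity, but your size-exclusion check covers that. The weaker link is using a ratio obtained with one species' serum as a conversion factor for another. Each antibody's potency depends on the host proteins it recruits, and the two needn't shift equally when those proteins change.

Your plate could show a gap above twentyfold while the saving in mice is nearer threefold. Those sizes come from only one antibody family. The wild type can be feeble in human serum yet protective in mice, probably helped by its better activity with mouse complement. Divide by the human ratio and you may underdose every animal.

Add 2.5% serum from your Swiss mice to the titration, since human neutrophils work well with that amount. Run both antibodies with a heat-inactivated portion of it too (56°C, 30 minutes). Divide the parent concentration by the mutant concentration giving equal uptake, separately for each serum. If the mouse ratio is smaller, expect a smaller saving, and confirm any reduced dose by bacteremia and survival before adopting it.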